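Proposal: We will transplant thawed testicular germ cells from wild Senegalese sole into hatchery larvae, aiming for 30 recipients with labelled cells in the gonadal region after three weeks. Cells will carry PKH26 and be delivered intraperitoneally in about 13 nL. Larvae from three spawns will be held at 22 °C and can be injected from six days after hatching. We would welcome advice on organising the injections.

Review: The proposal says when injection becomes possible, but leaves open when it should happen, although the cells must settle in an organ that is still forming. In that position it is tempting to graft as early as possible, ahead of the immune system. Yet escaping rejection is only one requirement. A developing tissue may admit newcomers for just a short period, and a graft can then arrive too early as well as too late.

The larval gonad may behave this way. The mechanism is unproven, but injecting sole on day 6 gives less than half the attainable incorporation, so the applicants could spend their wild material and still miss their target.

I recommend injecting at the onset of metamorphosis, about day 10 at 22 °C. Roughly 27% of larvae examined should then be positive, against about one in ten or fewer at day 6 or days 16 to 20. Stage each spawn daily and select larvae near 5.2 mm, accepting early eye migration and excluding fully settled fish. If survival is assumed to be 80%, the target requires 30 / (0.8 × 0.27), or about 140 larvae. Please budget for around 180, injected as each spawn reaches that stage.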